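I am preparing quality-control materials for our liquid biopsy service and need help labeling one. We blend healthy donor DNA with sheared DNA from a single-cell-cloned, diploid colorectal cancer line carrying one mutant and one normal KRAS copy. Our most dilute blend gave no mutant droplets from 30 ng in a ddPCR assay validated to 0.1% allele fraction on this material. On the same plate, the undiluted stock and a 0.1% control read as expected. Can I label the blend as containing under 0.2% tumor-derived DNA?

The standard reading doubles the assay's detection limit to get a ceiling on tumor fraction, and its flaw is that it lets one locus speak for all the tumor DNA. In patients, plasma can test negative for a tissue-confirmed driver while showing substantial genome-wide tumor signal. Heterogeneity, clonal evolution and assay failure are possible reasons, though none is established. There, you would judge sequencing estimates against a floor measured with held-out healthy and known low-burden samples.

Your tumor DNA, though, comes from one diploid, heterozygous clone. Every tumor genome in the tube contributes the mutation, and the assay detected it in that very stock. The standard reading therefore holds.

1. Confirm that the wells passed your normal droplet-count criteria and that the no-template and donor-only controls were clean.
2. Check the input. At about 300 haploid copies per nanogram, 30 ng supplies roughly 9,000 copies of the locus. An allele fraction of 0.1% would give nine mutant copies on average.
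3. Calculate the chance of sampling none, which is exp(−300 × 30 × 0.001), or about one in eight thousand.
4. Repeat that calculation with the wild-type copies actually counted, because shearing and dead volume reduce the usable number. With N copies, the chance is exp(−N × 0.001). About 3,000 copies bring it down to 5%, so run more wells if you have fewer.
5. Convert the limit. One of the line's two KRAS copies is mutant, so an allele fraction below 0.1% means a tumor fraction below 0.2%.
6. Label the blend as containing under 0.2% tumor-derived DNA, and record the assay and input. Do not call it tumor-free, since a smaller amount can go undetected.

There is no reason to add shallow genome sequencing. The nominal limit of ichorCNA is about 3%, so it could not tighten this bound.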